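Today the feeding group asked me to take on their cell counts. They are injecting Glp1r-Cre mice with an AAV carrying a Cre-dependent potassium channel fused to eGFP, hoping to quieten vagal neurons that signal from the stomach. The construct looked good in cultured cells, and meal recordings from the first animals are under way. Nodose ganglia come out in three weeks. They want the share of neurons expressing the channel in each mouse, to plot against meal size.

My first instinct is to reach for anti-GFP, but this tag sits on a membrane channel and may accumulate far less than free GFP. Brightness in a dish does not settle that. If positive neurons merge into background, I will probably undercount and could obscure a real relationship with feeding. I should count by the tag's mRNA, using RNAscope.

Two things cannot wait. I need to order the kit, an eGFP probe and both control probes, after checking whether their tag was recoded. I also need Cre-negative littermates injected with the same virus and left for the same interval. An uninjected mouse would tell me nothing about leak.

At the bench, I will keep everything RNase-free and cut fixed cryosections. After hydrogen peroxide and protease, the probe goes on for two hours at 40°C. Matching sections get identical handling with the negative-control probe, and the positive-control probe will tell me whether the RNA survived. Then I amplify, develop with a tyramide dye and costain for a neuronal marker.

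I want the scoring rule settled before I see any meal data. Holding microscope settings constant, I will draw around neurons and measure each one's probe intensity. My cutoff is the mean in negative-probe sections plus two standard deviations. Each mouse's value is the number above that line divided by all neurons scored, aiming for 300 or more. The littermates get the same calculation.

I should check overlap with a Cre reporter to see that we hit the intended cells, and probe the brainstem for spread. I will describe the result as neurons containing the transcript, since showing that they are silenced would take recordings.

I am borrowing this worry from qualitative observations of GluCl in spinal ganglia, and our construct and route may make enough protein. If pilot staining of injected ganglia gives clearly separate positives and agrees with hybridisation on neighbouring sections, antibodies will do for later cohorts.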